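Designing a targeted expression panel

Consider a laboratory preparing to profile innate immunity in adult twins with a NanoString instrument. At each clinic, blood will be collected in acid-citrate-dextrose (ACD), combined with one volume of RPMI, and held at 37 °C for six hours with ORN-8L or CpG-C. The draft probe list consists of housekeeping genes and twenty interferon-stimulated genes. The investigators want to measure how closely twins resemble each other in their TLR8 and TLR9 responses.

Counts from such an instrument arise when probes bind chosen transcripts, so any program left off the panel goes unseen. The draft follows receptor biology and experience with isolated mononuclear cells, but the response also depends on ligand chemistry and sample matrix. ORN-8L and CpG-C are oligonucleotides. In six-hour ACD blood, both should be expected to induce mainly IL-1/NF-κB genes, with weak or absent interferon. The draft panel could thus end up comparing noise between twins.

The essential change is to make IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA the primary readout. Retain IFIT1, ISG15, MX1, and RSAD2, and add a tube of R848, a small molecule that, like R837, induces interferon in this matrix. A recombinant IFN-α tube confirms responsiveness. Score each gene set separately as the percentage rising at least twofold above the participant's unstimulated sample.

The evidence is limited and varies among laboratories. Before ordering probes, titrate endotoxin-free oligonucleotides in blood and mononuclear cells from the same people. Even clear inflammation does not by itself prove signaling through TLR8 or TLR9.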